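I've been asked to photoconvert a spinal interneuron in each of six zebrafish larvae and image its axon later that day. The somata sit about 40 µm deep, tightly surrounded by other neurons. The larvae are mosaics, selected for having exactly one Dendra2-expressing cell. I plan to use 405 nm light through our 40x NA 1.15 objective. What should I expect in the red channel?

Aiming a beam at one cell buried among others makes me pause. Light has to enter and leave, and it can alter anything sensitive along the way. In a densely labelled cord, that is why 405 nm light reddens cells over and under the target, and why I would need primed conversion with blue and red light together.

But those extra cells turn red only if they contain Dendra2. Mine are crowded without being labelled, so the cone meets nothing else to convert. I expect one red neuron per larva.

I'll use the 405 nm line and the lens as planned, scanning the soma until it is clearly red. Then I'll allow 2–4 hours for converted protein to fill the axon, and image it.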